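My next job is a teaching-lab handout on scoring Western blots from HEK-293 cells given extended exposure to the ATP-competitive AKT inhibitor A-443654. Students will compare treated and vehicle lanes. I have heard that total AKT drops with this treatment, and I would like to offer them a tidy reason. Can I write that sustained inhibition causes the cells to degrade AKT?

I can state that the signal drops, but degradation is only a candidate, alongside weaker antibody recognition of phosphorylated AKT and off-target action. Even claiming protein loss would take a second antibody binding clear of the phosphorylation sites.

What students most need to know is that demanding equal AKT can fail a treatment that worked. I'll pilot our conditions to check total AKT and whether pAKT rises as usual. My starting rubric will pass lanes with even actin and reduced pS6 and pPRAS40, with or without fainter AKT.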